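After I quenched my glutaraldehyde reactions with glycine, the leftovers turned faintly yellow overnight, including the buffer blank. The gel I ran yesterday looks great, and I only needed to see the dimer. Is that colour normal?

Yes, that's normal. Glutaraldehyde reacts with glycine's amino group, and the products gradually turn yellow to brown. Your blank changed too, which shows that the colour doesn't depend on your protein.

Yesterday's gel stands, so there's nothing to repeat, and the leftovers can go in the chemical waste. If you want spare samples next time, add SDS sample buffer after quenching and freeze them at −20 °C.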